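Two days after a death gene switches on in a fly pupa's neurons, about half their branch material can still be there, although almost none remains in the adult. The leftovers possibly keep signalling to growing neighbours, so the neurons seem less influential than they are. A removal experiment tests only what was really removed when it counted. Now let's take that thought to a mouse.

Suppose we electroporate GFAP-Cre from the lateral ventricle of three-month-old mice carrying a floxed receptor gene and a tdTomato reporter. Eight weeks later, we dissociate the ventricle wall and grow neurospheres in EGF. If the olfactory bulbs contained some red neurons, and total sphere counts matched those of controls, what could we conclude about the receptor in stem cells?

Notice that we would be confirming the treatment in one set of cells and measuring its effect in another. Whenever you do that, unaffected cells may be keeping the function going. Our red neurons reassure us just as the adult fly does, while sphere-forming cells that still have their receptor, like the lingering branches, could carry on working. We would call the receptor unnecessary without having tested it.

In the fly you can start earlier. Here, eight weeks of lead time achieves nothing, probably because the delivery route picks out the wrong cells. Adult ventricular electroporation mainly labels the ependymal layer and essentially misses the sphere-forming lineage, GFAP promoter or not. Its targets yield a few neurons in vivo, but in a dish they stall at 5–10 cells and then vanish.

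So we could conclude almost nothing. Repeat the deletion with tamoxifen in GFAP-CreERT2 reporter mice, compare full-sized red spheres between genotypes, and passage them to test self-renewal.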